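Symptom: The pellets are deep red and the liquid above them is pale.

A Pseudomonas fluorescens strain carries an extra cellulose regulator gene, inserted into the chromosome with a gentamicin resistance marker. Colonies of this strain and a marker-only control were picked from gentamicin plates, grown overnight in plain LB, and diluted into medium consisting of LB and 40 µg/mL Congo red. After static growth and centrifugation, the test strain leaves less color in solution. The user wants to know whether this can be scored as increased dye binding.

Diagnosis: Yes, this can be scored in the usual way. Red pellets can mislead when gentamicin shares the liquid medium with Congo red, as happens when plasmid selection is continued through the assay. The antibiotic can precipitate the dye, which then sediments as though the cells had bound it. Here, gentamicin was last used on the plates, and both the overnight broth and the dye medium were made without it. A resistance marker does not bring the drug into the tube, so that cause is absent.

Action: Quantify the difference with the standard procedure. Existing readings can be used if they already include these controls.

1. Start replicate cultures of both strains at the same density, such as OD600 0.05, in the present dye medium.
2. Set up matching cultures in LB without dye. These show how well each strain grows and whether it releases anything that absorbs at 490 nm.
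3. Fill additional tubes with uninoculated dye medium, and incubate the whole set together without shaking.
4. Disrupt any pellicles and centrifuge for five minutes at 14,000 × g.
5. Zero the spectrophotometer on plain LB and measure each supernatant at 490 nm.
6. Work out percent bound as 100 × [1 − (S − B)/C]. Here S is the reading from the culture with dye, B is from the same strain without dye, and C is from the uninoculated dye medium.
7. Compare the test strain with the marker-only control, normalizing to biomass if they grew differently.

Interpretation: A higher value means that the test strain binds more Congo red, which is consistent with more cellulose or other dye-binding matrix. The insert is chromosomal, so there is no plasmid retention to measure, and the medium needs no change.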